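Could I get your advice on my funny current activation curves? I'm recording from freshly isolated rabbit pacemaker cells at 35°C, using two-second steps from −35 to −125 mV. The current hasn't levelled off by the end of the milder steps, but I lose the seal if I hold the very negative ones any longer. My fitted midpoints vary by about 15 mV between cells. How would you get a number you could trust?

I'd vary the step length with voltage. The funny current activates slowly near its midpoint and quickly at very negative potentials, so you only need long steps where the seal tolerates them. Two-second steps underestimate activation at mild voltages, pushing the midpoint negative by an amount that depends on each cell's kinetics.

Start with 10 to 15 seconds from −35 to −65 mV, 5 seconds at −75 and −85, 2 seconds at −95 and −105, and 0.5 to 1 second beyond that, adjusting to cover at least four time constants. Run the harshest steps last, and drop −125 if activation has already saturated. Measure tails at one fixed voltage, allow full deactivation between sweeps, and fit a Boltzmann to each cell.

The other likely contributor is rundown, which can shift activation negative by 10 mV or more during whole-cell recording. Use amphotericin perforated patch, or start at a fixed time after break-in, and repeat a midrange step at the end to detect drift. Keep series resistance errors below a few millivolts and correct for the junction potential.

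If long steps fail, extrapolate exponential fits where the trace clearly bends towards a plateau, or report a two-second isochronal midpoint. Pacemaker cells really do differ, so expect some spread to remain, and report the mean and confidence interval across several rabbits.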